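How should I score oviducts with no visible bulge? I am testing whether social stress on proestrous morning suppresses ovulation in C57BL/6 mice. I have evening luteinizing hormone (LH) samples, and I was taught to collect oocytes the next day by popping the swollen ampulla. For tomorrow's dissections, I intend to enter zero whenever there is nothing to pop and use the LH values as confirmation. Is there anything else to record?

Oocytes are only temporary residents of the ampulla. A female that released them early can have a slim ampulla by morning while carrying them closer to the uterus. Her evening LH may be flat too, so your two measurements could agree and still give the wrong verdict.

Record position as well as count, and look everywhere before entering zero. Take both oviducts out intact about 16 to 17 hours after LH should have peaked, and verify that unstressed females have the usual bulge with cumulus-enclosed oocytes. When there is no bulge, or nothing comes out, pull the entire oviduct open with fine needles in buffered saline under the dissecting scope. Note any damage that could have lost oocytes.

Oocytes in the ampulla imply roughly normal timing, whereas oocytes past it point toward early release. If both sides are empty throughout, write "none detected by collection," since later ovulation is still possible.

Support for the early interpretation is limited, and the mechanism is unknown. You can test the timing by dissecting a separate group sooner.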